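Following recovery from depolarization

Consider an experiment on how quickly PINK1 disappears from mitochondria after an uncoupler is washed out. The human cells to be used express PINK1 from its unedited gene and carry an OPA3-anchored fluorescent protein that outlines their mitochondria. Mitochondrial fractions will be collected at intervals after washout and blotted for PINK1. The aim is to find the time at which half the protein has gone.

An OPA3 anchor matters when it is fused to PINK1 itself and abundance is taken for activity. That fusion accumulates without signaling in Flp-In T-REx HEK293 cells, although labs differ, so its users check phospho-ubiquitin against wild type. Here the anchor belongs to a separate marker, PINK1 keeps its own targeting, and the question concerns amount alone. Ordinary densitometry therefore answers it. Divide each PINK1 band by its mitochondrial loading control, plot the values against time, and report when the signal reaches half its value at washout.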